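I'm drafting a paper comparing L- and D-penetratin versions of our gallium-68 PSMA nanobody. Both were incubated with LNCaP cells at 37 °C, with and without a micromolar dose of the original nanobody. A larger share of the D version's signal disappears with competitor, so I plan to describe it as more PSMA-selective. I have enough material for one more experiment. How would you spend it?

Spend it on PSMA-negative cells, competed and uncompeted, for each stereoisomer. Your original nanobody might also be displacing conjugate from sites unrelated to PSMA, and by different amounts for L and D. Greater blockability alone establishes neither greater selectivity nor a lower limit on PSMA binding.

Lay out twelve conditions in replicate: three tracers (L, D and unmodified), two lines (LNCaP and ideally its knockout), and competitor present or absent. Use equal cell amounts and the same dosing and incubation throughout, finishing with a cold acid wash to split surface from internalized counts. The unmodified tracer should show almost no binding except on uncompeted LNCaP.

For each isomer, work in percent of added activity and calculate:

PSMA fraction = (loss on LNCaP − loss on negative cells) / uncompeted LNCaP binding.

Claim an advantage only if it survives this deduction and the four propagated errors. Higher competed values on LNCaP make the estimate approximate and call for titrating competitor on both lines.

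Describe the correction as unvalidated, since evidence is scant, and check your negative cells for trace PSMA, which could also produce a loss.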